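Signals often outlive the steps expected to erase them.

Tissue proteins tagged with biotin can still be captured after an avidin-based Deep Space Black stain, which looks certain to block the tag. Hot detergent probably unfolds the avidin while the biotin stays attached, so stained sections remain usable.

Likewise, the borohydride bleach that clears antibody dyes from a section leaves AZDye 488 glowing on the DNA label EdU. Nobody knows why, but later markers in that colour look falsely positive. These cases share an outcome, whatever their chemistry.

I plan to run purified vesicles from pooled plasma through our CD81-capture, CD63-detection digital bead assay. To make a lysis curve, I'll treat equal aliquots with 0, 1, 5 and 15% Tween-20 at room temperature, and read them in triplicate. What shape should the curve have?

A falling curve requires the treatment to remove what I detect, and anchored things may stay put. My two proteins have an anchor, the membrane, and any fragment carrying both counts. I could mistake their survival for nonspecific binding.

The limited evidence on this assay goes beyond survival. I should expect the curve to climb, perhaps approaching threefold at 15%, probably because fragments outnumber their parent vesicles. Tween-20 therefore can't supply my negative control. I'll give a separate aliquot about 20 minutes of cooled sonication without detergent, checking with a 0 to 30 minute series that the signal has settled near the blank.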